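Observational fear training is meant to help a mouse learn from watching others that a tone predicts a shock. Yet in one common strain, observers housed alone from the day before learn less well than those left with cagemates. The training is identical, and nobody knows why the housing matters.

Something similar happens in a dish. Heart fibroblasts, the cells that make connective tissue, release calcium when given the hormone angiotensin II. After days at low density, they release less to the same dose, again for unknown reasons. In both cases, a seemingly incidental choice about upkeep follows the subject into the measurement.

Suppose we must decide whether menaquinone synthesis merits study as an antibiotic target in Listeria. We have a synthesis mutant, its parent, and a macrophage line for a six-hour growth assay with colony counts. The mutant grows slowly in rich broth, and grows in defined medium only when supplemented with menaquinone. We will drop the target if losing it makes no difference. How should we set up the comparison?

For bacteria, the home cage is the overnight flask. The mice and fibroblasts tell us to look there, but cannot tell us which way the error runs. That takes a fact about Listeria: the mutant can struggle in broth and still multiply normally in macrophages for hours, probably using cofactor carried in with it. We might discard a useful target.

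Whereas the mice and fibroblasts need protecting from deprivation, these bacteria need a measured amount of it. Pre-grow both strains in defined medium with enough menaquinone to preserve viability while limiting the mutant's yield, starting near 25 ng/ml. Prepare amply supplied cultures too. Test all four with and without a separately titrated add-back, and calculate doublings from the count after entry. Call synthesis dispensable only if the depleted mutant keeps up over many generations.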